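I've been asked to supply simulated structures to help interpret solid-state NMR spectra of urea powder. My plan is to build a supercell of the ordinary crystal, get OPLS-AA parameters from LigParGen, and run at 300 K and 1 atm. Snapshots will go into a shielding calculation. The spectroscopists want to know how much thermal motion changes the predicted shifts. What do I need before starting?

First I should swap the whole parameter set for tabulated OPLS-AA or GAFF-D3. LigParGen's urea is effectively another force field. It makes solutions too dense and can turn this crystal amorphous, though that rests on one case judged by eye. Minimized cell lengths and cohesive energy could look fine while I averaged over jumbled molecules. I'll run about 10 ns with independently scaling axes, inspect the packing, and compare solution density and diffusion with experiment. Only snapshots from an intact lattice will go into the shielding calculation.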